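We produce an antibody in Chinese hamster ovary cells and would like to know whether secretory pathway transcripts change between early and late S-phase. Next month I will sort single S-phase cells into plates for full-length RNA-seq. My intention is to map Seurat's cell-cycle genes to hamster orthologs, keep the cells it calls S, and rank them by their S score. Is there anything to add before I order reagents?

Add DNA sequencing from the same cells, and drop that filter. Seurat calls G1 whenever both scores are negative. In S-phase mouse embryonic stem cells, that can remove over half the sample, with late S also lost as G2/M. Ortholog mapping will not make human tumor markers fit. I cannot predict the loss in hamster cells, but this plan will reveal it.

1. Record DNA content while sorting, and include G1 controls.
2. Lyse cells with carboxylic acid magnetic beads. Use the supernatant for RNA-seq, and amplify the retained DNA for about four million reads per cell.
3. Count reads in 40–80 kb bins, normalize to G1, and identify replicated bins with a two-state hidden Markov model. Exclude X, blacklisted regions and abnormal chromosomes, checking how much of your line's rearranged genome remains.
4. Calculate the percentage of analyzed bins replicated, retaining cells at 10–90%.
5. Fit log expression against it with generalized additive models. Keep genes passing a false discovery rate of 0.05 with TPM of at least 1 in at least 20% of cells.

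Look for your secretory genes among these. Before reusing them as staging markers, confirm their trends in an independent culture.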